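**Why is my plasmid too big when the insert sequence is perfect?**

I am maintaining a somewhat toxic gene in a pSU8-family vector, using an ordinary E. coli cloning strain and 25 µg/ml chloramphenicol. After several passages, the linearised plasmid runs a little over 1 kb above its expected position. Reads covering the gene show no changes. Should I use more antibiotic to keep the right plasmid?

**Best answer**

Use less. Your present dose may already be selecting plasmids with host IS10 inserted just before cat. This adds 1.3 kb and probably helps struggling cells resist the drug. More chloramphenicol would favour that form, and reads within your gene cannot detect it. A strain's published genotype does not rule IS10 out.

Cut the insert away from the vector with enzymes that have no site in IS10. Look for an unchanged insert and a backbone 1.3 kb oversized, possibly alongside the normal backbone. Confirm by amplifying and sequencing the cat promoter region, where you would find IS10 between 9 bp direct repeats.

Then return to an unaffected clone and use about 10 µg/ml in both agar and broth from the start, provided that this suppresses the untransformed host. Passage sparingly and keep screening, because insertion can still happen.

Only a few kinds of insert are known to behave this way. To test yours, dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily preps with the original DNA and a stable plasmid.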